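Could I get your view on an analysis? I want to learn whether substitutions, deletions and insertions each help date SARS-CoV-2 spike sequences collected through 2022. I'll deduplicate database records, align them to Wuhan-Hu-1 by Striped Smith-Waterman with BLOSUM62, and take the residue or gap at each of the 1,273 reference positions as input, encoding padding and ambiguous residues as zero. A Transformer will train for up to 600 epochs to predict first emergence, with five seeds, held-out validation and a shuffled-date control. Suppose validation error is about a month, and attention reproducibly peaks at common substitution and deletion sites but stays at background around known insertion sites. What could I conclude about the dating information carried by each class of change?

I start with what actually reaches the Transformer. A substitution changes the residue at a reference position, and a deletion puts a gap there, so both are visible, provided the gap has its own code. An insertion lies between reference positions. Keeping only the 1,273 reference columns discards it, so BA.1's three extra residues after position 214, for example, simply vanish.

What would I see if insertions carried no dating information? I would see background attention at their sites. If they were highly informative, I would see the same, apart from occasional alignment disturbances in neighbouring columns. Five seeds and shuffled dates can't distinguish those cases, because every run receives the same stripped input.

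I also wonder how much the positive peaks establish. Substitutions and deletions travel together in lineages, so attention at a deletion needn't mean that it adds anything beyond the accompanying substitutions. That redundancy is extensive in spike, and it also explains how the model could date BA.1 well without seeing its insertion.

I would conclude that substitutions and deletions together support dating to about a month in this validation set, with attention suggesting, but not proving, a contribution from each. I could conclude nothing about insertions, because preprocessing removed them. To test all three, I would add insertion columns or features recording position, length and residues, confirm that a BA.1 sequence retains its insertion after encoding, and then retrain with each class alone and each class removed, comparing held-out errors.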